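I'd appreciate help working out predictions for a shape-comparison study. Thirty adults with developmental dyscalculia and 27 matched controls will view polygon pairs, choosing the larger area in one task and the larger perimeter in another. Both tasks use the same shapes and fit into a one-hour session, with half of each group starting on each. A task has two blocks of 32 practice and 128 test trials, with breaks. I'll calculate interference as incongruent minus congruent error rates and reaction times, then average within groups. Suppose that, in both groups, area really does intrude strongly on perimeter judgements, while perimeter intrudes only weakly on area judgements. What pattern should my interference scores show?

Let's follow a participant through the hour. She practises choosing the larger perimeter, then meets an incongruent pair in which the shape with more area has the shorter outline. Area pulls her towards the wrong answer, so she slows down or errs, whereas on congruent pairs it helps her. When she judges area, perimeter pulls only gently.

Now we switch her task. Might she still attend to the old dimension? If she did perimeter first, that habit could inflate its intrusion on area judgements. To erase the asymmetry, though, it would have to be large and persist through hundreds of trials. She gets practice before the test trials, and only half of each group has that order, so we expect a modest shift at most. The opposite order would, if anything, strengthen the asymmetry.

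Is she worn out by then? We have 640 trials including practice, spread over an hour with breaks, which is an ordinary load. General slowing or speeding largely drops out when we subtract congruent from incongruent trials, and counterbalancing shares the remainder between tasks.

So we should see large positive interference in the perimeter task and small positive interference, possibly indistinguishable from zero, in the area task, in both errors and correct-trial reaction times. Both groups should show this pattern, giving a congruency-by-task interaction. Participants with dyscalculia might be slower or less accurate overall, but nothing in your supposition requires a group difference in interference.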